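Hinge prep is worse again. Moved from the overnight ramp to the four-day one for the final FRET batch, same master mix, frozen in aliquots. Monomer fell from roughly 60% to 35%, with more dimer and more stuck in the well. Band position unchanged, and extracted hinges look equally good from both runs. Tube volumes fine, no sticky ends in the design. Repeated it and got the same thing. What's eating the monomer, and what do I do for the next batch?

Most likely the longer ramp is giving properly folded hinges time to stick together. Folding often finishes within hours, in a window of a few degrees. The unchanged band and good extracted particles suggest that folding is fine, and the missing monomer is turning up as dimer and well material. Go back to the overnight ramp for the FRET batch, since the extra days buy no visible quality and expose your dyes to more heat.

Even without sticky ends, blunt helix ends can stack, and unpaired scaffold loops can pair between hinges. The other candidate is staples bridging two scaffolds during the long warm stages. To distinguish them, dilute some four-day product to about 5 mM MgCl2, hold it at 40 °C for an hour, and run it beside an untreated sample at the same DNA concentration. If monomer returns, the contacts are weak and you can probably rescue that batch. If it doesn't, they are more likely base-paired, so just gel-extract the remaining monomer.

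For the next batch, run one thawed aliquot overnight first to confirm that you get about 60% again, which also clears the stored mix. Take the tubes off promptly and purify the monomer, because dimers can distort FRET.

If you need more yield, go shorter still. Follow 350 nm scattering in a fluorometer while cooling an aliquot from 67 °C at 30 minutes per degree. After denaturing, anneal only where the signal rose sharply, long enough to plateau, then cool quickly to 4 °C and check by gel and imaging. Also try 2 to 4 mM less magnesium and half the scaffold concentration in side tubes. Save poly-T tails on exposed helix ends for persistent stacking.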